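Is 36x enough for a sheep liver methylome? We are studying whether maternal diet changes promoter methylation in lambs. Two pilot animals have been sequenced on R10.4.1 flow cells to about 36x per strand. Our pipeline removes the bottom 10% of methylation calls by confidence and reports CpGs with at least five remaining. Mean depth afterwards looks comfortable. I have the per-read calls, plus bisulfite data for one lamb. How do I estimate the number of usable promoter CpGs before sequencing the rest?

Count them directly in your pilot, by genomic context. Thinning a Poisson or negative binomial distribution at your depth predicts under 1% extra loss, but you could lose around 10% of CpG-island sites. Rejected calls pile up at particular positions, probably because the caller finds them ambiguous in almost every read. Mean depth barely registers this.

1. Set one confidence threshold for the whole genome. For each CpG, record the calls before filtering (N) and after (V), including zeros. Keep or merge strands exactly as you will in the diet comparison.
2. Label sites by island membership, GC-content bin and promoter class. Divide CpG-rich from CpG-poor promoters at an observed-to-expected CpG ratio of 0.6.
3. Within each label, compute count(N ≥ 5 and V < 5) / count(all sites). This is the number that matters most, because it shows what the filter costs where you are looking. List sites with N < 5 separately as ordinary coverage gaps.
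4. Run your power calculation with the actual V values at your promoters.
5. Mark retained sites where (N − V)/N is above the genome-wide discard fraction, here 0.10. Plenty will cross that line by chance, but the group can be less accurate, so run the diet comparison with and without them.
6. If the losses hurt, test a looser threshold or another caller before buying more flow cells, since depth may recover little. Good results from another caller would not establish that turning off your present filter is safe.

Use the bisulfite lamb to inspect lost, marked and unmarked sites separately. Looking only at shared sites would conceal the gap. Unmethylated sites appear to be lost more readily, so the remaining ones may make promoters look too methylated.

The 10% figure has narrow support from human data and one caller version. Your own counts should replace it for sheep.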